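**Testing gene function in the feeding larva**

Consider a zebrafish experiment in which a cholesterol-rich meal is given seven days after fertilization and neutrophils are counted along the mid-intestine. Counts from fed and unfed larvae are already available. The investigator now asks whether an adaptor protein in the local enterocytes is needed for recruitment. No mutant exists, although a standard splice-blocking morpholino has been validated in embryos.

Immerse six-day larvae in fish water containing 20 µM morpholino for 24 hours, and continue exposure throughout the dietary challenge. Give siblings a matched control oligo.

Oligo injected into eggs is largely spent by this age, yet gavage and cell-penetrating conjugates are unnecessary. Specialized mid-intestinal enterocytes engulf luminal contents, and despite the expected endosomal trapping, sufficient oligo reaches its RNA to reduce gene function.

Knockdown is partial and should not be assumed outside that segment. Because supporting evidence is limited, confirm altered splicing in gut cells sorted for uptake of fluorescein-tagged oligo.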